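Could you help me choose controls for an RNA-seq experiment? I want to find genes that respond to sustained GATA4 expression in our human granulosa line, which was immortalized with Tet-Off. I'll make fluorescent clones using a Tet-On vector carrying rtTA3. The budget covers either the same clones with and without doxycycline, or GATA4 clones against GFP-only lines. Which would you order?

Budget for the GFP-only comparison. In a granulosa host with that history, Tet-On clones can express without added doxycycline, likely through leftover tTA, though leaky clones are another possibility. Comparing treated with untreated cells could then miss targets because both contain extra GATA4.

Before selecting clones, pilot both conditions and inspect transgene levels without setting untreated to one. Then check each clone. Those with low baselines and strong induction can support your within-clone design. If baselines are high, treat expression as constitutive and sequence confirmed expressers against GFP-only lines made under identical selection.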